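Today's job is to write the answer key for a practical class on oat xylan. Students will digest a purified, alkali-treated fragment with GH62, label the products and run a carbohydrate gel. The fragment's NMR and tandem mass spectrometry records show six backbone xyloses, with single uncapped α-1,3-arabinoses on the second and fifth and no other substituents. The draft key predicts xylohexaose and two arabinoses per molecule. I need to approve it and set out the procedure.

The linkages suit GH62, but I also need to look at what sits beside each branch. An arabinose can survive prolonged treatment with abundant GH62 when the xylose immediately next door carries another arabinose or a glucuronic acid. For such a fragment I would predict an unmoved band and supply GH51 to remove the arabinose.

Here the branches are on the second and fifth xyloses. The first and third are bare, and so are the fourth and sixth. Neither arabinose has a decorated neighbour or a cap. Matching linkage to enzyme therefore gives the right prediction, and the class has no need for GH51.

The procedure can stay simple.

1. Students divide the fragment between two tubes, adding GH62 to one and buffer to the other.
2. They incubate both until the next day's session under the supplier's recommended conditions.
3. They dry and label the samples, together with arabinose and a ladder of linear xylo-oligosaccharides.
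4. They run everything on one gel and compare the digest with the buffer lane. They should not count sugars from the starting band's position, because branched fragments do not line up with the ladder that way.
5. They confirm that the starting band has gone and that the product runs level with xylohexaose. Free arabinose should appear if it resolves from the excess dye.

An intermediate band would most likely be a fragment that has lost just one arabinose, which would call for more time or fresher enzyme.

The neighbour effect has been described for few enzymes, and laboratories do not all agree on it. I will ask whoever teaches the class to check the prediction by running these two tubes with our batch beforehand. I am approving the key as written: one xylohexaose and two arabinoses per molecule.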